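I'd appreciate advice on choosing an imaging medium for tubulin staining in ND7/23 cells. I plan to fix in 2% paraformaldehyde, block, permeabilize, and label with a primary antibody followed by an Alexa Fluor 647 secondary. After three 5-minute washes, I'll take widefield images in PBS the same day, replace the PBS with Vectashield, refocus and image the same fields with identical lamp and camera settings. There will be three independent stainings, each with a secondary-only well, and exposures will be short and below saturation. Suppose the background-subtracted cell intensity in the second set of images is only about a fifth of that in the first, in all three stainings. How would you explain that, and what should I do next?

Because the Vectashield images always come second, photobleaching is the first thing to consider. However, Alexa Fluor 647 is reasonably photostable, and a few short widefield exposures should cost a few percent, far short of 80%. Bound antibodies will not wash away to that extent in one medium exchange either. The change in refractive index can alter light collection somewhat, but a fivefold loss in thin, refocused cells is implausible. Any added background is handled by your subtraction and secondary-only wells.

That leaves an effect of the medium on the dye. Antifade agents are chemically active, and cyanines such as Alexa Fluor 647 are vulnerable to some of them, particularly the phenylenediamine type. A prompt, large drop in all three stainings fits this well. Intensities alone will not tell you whether the dye has been reversibly darkened or chemically destroyed.

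For confirmation, image one well before and after a PBS-to-PBS exchange, where the signal should barely move. Then wash a Vectashield well back into PBS, where any recovery would show that the loss is at least partly reversible.

The explanation is almost certainly that Vectashield suppresses Alexa Fluor 647 fluorescence, with the tubulin labelling still in place. Use PBS for same-day imaging, or try a cyanine-compatible mountant such as ProLong Diamond with the same before-and-after comparison. If you need Vectashield, switch to a dye such as Alexa Fluor 488.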